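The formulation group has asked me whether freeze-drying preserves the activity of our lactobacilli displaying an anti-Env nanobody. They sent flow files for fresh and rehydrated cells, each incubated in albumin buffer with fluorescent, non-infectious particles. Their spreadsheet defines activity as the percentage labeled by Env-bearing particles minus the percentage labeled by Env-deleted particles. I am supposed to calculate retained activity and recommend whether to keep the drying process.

My recommendation depends on a ratio, and both halves could be wrong. Env-deleted particles can overstate background on lactobacilli, probably because bacterial lectins grab producer-cell glycoproteins even in albumin. If drying alters that adhesion, the spreadsheet will report a change in nanobody activity that never happened. I need new measurements with the adhesion suppressed.

1. I will confirm that they want nanobody activity alone and that the binder does not recognize mannose. Otherwise, a mannose competitor is inappropriate.
2. I will add 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) to PBS containing 2% BSA. This is the key change, and it should remove most Env-deleted binding while leaving capture intact.
3. I will request fresh and dried empty-vector cells too. Each condition needs both strains against both p24-matched stocks, at 3 × 10⁷ washed cells per tube.
4. I will pick one dose from a constant-volume titration of 2.5–20 µL of concentrate, looking for the widest separation from both backgrounds.
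5. I will give binding 4–5 hours at 4°C, wash, fix in 4% formaldehyde, and count the fluorescent fraction. That timing is unoptimized, and my two 1 mL washes in cold binding buffer are a judgment call.
6. I will stain separate aliquots for the display tag, since even fresh cultures may be only about one-third positive.

Experience with this sugar is limited, and I cannot assume it extends to dried cells. I will initially run everything without it as well. I am looking for Env-deleted signals that become small and alike across strains while capture stays steady, and I will titrate the sugar if background survives.

For each condition, I will report all four readings and define activity as display minus empty vector with Env-bearing particles in sugar. Retained activity is then 100 × dried activity / fresh activity. My recommendation will wait for that figure.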